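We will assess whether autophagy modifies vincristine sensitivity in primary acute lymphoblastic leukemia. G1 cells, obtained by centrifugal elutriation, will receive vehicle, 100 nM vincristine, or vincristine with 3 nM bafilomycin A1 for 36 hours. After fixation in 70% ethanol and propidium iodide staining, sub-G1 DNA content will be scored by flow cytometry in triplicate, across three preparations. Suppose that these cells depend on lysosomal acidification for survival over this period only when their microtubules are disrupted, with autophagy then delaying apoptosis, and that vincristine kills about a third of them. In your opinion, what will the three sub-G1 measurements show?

Sub-G1 scoring detects cells whose DNA has been cleaved, with small fragments escaping after ethanol fixation and washing. Starting with G1 cells helps, because cells that lose DNA from a 2N baseline fall directly into the sub-G1 region. Vincristine's killing of about a third should therefore be visible, although the score may lag behind actual death.

One concern is that bafilomycin could kill independently, since there is no bafilomycin-only arm. To explain a substantial increase, it would need to kill a comparable share of otherwise healthy cells. The stated assumption excludes this: over these 36 hours, acidification is needed for survival only when microtubules are disrupted. A bafilomycin-only sample would be needed to demonstrate that in practice, but its absence does not alter the prediction.

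A second concern is that bafilomycin could hide death by inhibiting acid-dependent DNA degradation, or that vincristine could already block autophagy by impairing vesicle transport. Either effect would have to be nearly complete to erase the difference. Apoptotic fragmentation is chiefly carried out by nucleases that do not need acidic lysosomes, and the premise says that autophagy remains protective after microtubule disruption. Low nanomolar bafilomycin may inhibit acidification only partly, but sustained exposure should weaken that protection. With about two thirds of the cells surviving vincristine, there is ample room to detect more death.

The expected order is therefore vehicle lowest, vincristine intermediate, and vincristine plus bafilomycin highest. As rough estimates, vehicle should show a background of 5 to 10%, vincristine about 30 to 35%, and the combination perhaps 45 to 65%, although the premises fix only the direction of that increase. Under the stated assumptions, the extra sub-G1 fraction reflects earlier apoptosis once autophagic protection is weakened.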